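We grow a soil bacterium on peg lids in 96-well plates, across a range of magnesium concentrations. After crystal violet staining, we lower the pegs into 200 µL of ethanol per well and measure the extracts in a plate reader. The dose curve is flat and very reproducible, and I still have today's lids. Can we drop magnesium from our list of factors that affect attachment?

First measure what stayed on the pegs. Magnesium could change how tightly the biofilm holds dye, so ethanol might give a reproducibly flat curve despite differences in staining. Put the same lids into 200 µL of 10% (v/v) acetic acid per well for one hour, including controls and pegs that look clean. Read at 570 nm against acetic acid and report both curves. Convert the fractions to dye mass with standards in each solvent before adding them. Drop magnesium only if confidence intervals for the differences in totals exclude effects you care about.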